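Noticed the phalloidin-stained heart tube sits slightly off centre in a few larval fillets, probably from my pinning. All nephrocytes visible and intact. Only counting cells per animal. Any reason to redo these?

No, keep them. A slightly off-centre heart tube is a common result of uneven pinning, and it doesn't change the number of nephrocytes. With all the cells visible and intact, those fillets are as good for counting as the rest.

Count them as you do the others, using the same segments in every animal and focusing through the tissue wherever the two rows lie close together. Position would only matter if you later wanted to measure things that stretching can distort, such as cell spacing or heart width.

For the next batch, pin the head and tail first with the dorsal midline straight, then add the side pins in opposite pairs with similar tension.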